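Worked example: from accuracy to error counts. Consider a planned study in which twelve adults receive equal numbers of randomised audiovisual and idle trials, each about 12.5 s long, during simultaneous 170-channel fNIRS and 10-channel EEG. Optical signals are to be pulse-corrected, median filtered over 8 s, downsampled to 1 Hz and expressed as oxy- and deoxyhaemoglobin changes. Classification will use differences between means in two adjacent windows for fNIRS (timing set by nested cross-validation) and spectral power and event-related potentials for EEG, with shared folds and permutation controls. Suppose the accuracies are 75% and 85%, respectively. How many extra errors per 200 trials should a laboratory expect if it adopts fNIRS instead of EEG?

Let's start by turning each accuracy into an error rate. At 75%, fNIRS gets a quarter of the trials wrong, and at 85%, EEG gets 15% wrong. Before we multiply, we should ask whether those figures describe the same job and would carry over to routine use.

We might first worry that the haemodynamic response is slow. It takes roughly five or six seconds to peak and several more to subside, so one trial can spill into the next, and an 8 s median filter blurs the timing further. But a 12.5 s trial is long enough for a response to develop, and randomisation stops the preceding trial from systematically revealing the current label. Spillover mainly adds noise, and whatever that costs is already counted in the 75%. We would only need to revisit it if the laboratory changed the trial timing.

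We might also wonder whether 170 channels and a choice of windows flatter fNIRS. A few points of optimism would matter against a ten-point gap. However, the windows are chosen by nested cross-validation, so the test trials don't influence that choice, and the permutation controls check the chance level. Shared folds mean that both methods face the same trials, and equal class sizes mean that neither gains by favouring one label. We have no good reason to adjust either figure.

So we can do the arithmetic directly. For fNIRS, 200 × 0.25 gives 50 errors, and for EEG, 200 × 0.15 gives 30. We don't need to know whether they fail on the same trials, because that overlap affects the scatter of the difference but leaves its expected value unchanged. On this task, the laboratory should expect about 20 extra errors per 200 trials with fNIRS, or two-thirds more than with EEG.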